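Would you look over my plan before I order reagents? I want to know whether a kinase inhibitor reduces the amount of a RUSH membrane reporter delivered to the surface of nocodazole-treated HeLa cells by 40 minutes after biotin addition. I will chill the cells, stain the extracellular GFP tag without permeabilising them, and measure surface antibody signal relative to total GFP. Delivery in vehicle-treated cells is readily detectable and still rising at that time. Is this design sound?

The usual approach is a short, fixed chase, and its flaw appears when cargo position is used to infer the Golgi exit route. In human-cell ministacks, fluorescence can pause at the trans-Golgi before reaching the trans-Golgi network. That finding varies between labs, so route studies need to check it with later samples in their own cells.

Your readout is surface delivery, which counts reporter whichever compartment it left from. The design is sound, and needs neither a longer chase nor electron microscopy.

Give inhibitor and vehicle samples identical nocodazole treatment and release them at 37 °C. Stagger the biotin additions so that each gets exactly 40 minutes, then chill promptly and stain in the cold. Include a no-biotin control for each treatment to measure leakage and background. Exclude damaged cells, since antibody can reach their internal reporter.

Calculate surface signal divided by total GFP, subtract the corresponding no-biotin value, and compare treatments across independent experiments. Order the reagents and run the 40-minute assay as planned.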